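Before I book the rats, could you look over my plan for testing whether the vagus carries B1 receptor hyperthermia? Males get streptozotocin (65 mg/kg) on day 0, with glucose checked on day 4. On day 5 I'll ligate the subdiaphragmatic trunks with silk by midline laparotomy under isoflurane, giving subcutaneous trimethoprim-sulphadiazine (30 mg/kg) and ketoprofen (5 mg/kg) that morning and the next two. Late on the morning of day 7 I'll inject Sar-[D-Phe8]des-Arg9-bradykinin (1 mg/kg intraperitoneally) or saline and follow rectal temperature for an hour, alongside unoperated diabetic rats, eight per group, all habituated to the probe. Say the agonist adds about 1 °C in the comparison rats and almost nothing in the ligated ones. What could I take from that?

If you wrongly credited the vagus despite good glucose values and flat saline curves, the cause would be something only the ligated rats received that blocks fever without shifting baseline temperature. Ketoprofen fits. Your doses fall on days 5, 6 and 7, so the last comes just hours before the agonist. At 5 mg/kg it should still strongly inhibit cyclooxygenase, and B1 hyperthermia is likely to depend on prostaglandins. That could remove the whole degree with the vagus intact, and your saline groups wouldn't reveal it.

Laparotomy two days earlier, with poor feeding and gastric stasis after ligation, could also blunt warming, though that is less certain. Residual isoflurane should be negligible by then.

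You could conclude only that the operation and its medication together suppress the response, and I would expect much the same result from ketoprofen alone. Before booking, add sham-operated diabetic rats on identical medication, with agonist and saline arms. Keep the analgesia, but move surgery earlier so that there is about a week of recovery, including several days off ketoprofen, before testing on day 7 of diabetes. If the shams still warm by about 1°C and ligated rats in comparable condition don't, you have evidence for vagal involvement.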